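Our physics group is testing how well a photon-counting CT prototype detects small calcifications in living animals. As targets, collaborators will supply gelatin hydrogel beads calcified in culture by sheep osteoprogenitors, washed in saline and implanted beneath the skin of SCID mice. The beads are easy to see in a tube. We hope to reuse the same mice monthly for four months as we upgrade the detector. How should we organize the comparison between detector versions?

A cell-calcified hydrogel is not a stable target under the skin: with no osteoinductive factor, its mineral may be detectable for about three weeks and largely resorbed from around week 5. Monthly reuse could make each upgrade look worse simply because there is less calcium to find.

Compare detector versions in the same session, within weeks 1 to 3. If the hardware will not be ready together, implant fresh beads for each version and image them at the same implant age. To keep one cohort for months, add BMP-2 at implantation, although the beads may then become changing pieces of bone. In either design, pair every session with a reference micro-CT scan.

The window is based on sparse evidence with human cells, so verify it for your sheep beads. Image a few mice weekly through week 5, holding the threshold constant and including a hydroxyapatite phantom. Track volume times mean mineral density as a fraction of each bead's baseline, finish testing before it declines appreciably, and confirm mineral by histology.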